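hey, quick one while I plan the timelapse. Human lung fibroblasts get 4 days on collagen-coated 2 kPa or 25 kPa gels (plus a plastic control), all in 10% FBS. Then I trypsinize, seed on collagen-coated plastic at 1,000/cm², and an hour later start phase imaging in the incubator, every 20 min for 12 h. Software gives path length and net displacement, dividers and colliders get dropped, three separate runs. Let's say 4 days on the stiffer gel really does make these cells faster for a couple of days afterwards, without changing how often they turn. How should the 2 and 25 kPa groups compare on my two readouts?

Let's start with what this tracking method needs: adherent, well-separated cells that move a measurable distance between frames. Lung fibroblasts on collagen fit well. At 1,000/cm² they sit roughly 300 µm apart, and at a rough 0.5 µm/min they move 10 µm per frame. They usually hold a direction for an hour or more, so 20-minute sampling captures most of the path.

We also rely on the transfer treating both groups similarly. Could trypsin damage one group, or reattachment select a subset? To erase or reverse the difference, that would need substantial, unequal losses linked to speed. These cells tolerate routine passaging and attach readily to collagen in serum, so that is unlikely. They will still be spreading at one hour, which may blur the first few frames, but most of the movie comes afterwards, and we finish at 13 hours, well inside the memory you propose.

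So we expect the 25 kPa group to show both longer paths and greater net displacement than the 2 kPa group. With turning unchanged, both scale with speed: 30% faster gives roughly 30% more of each over equal tracking times. Displacement will be noisier, and the ratio of displacement to path length should stay about the same.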